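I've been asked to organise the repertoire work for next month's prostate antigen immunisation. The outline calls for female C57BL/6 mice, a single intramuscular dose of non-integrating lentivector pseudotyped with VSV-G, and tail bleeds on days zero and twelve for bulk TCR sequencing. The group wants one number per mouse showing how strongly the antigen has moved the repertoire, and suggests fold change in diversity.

What would that number be if the construct encoded nothing? It would still show about a tenfold fall, because empty vector narrows the blood repertoire about as much as vaccine does. I'd be handing over an impressive figure that doesn't isolate the antigen.

So the thing I need most is another set of mice, given insert-free vector made the same way and matched in dose, route and dates. Their blood has to be sequenced too. I can't borrow reassurance from spleen ELISPOT, where vector responses look weak despite the fall in blood. I'll keep RNA input constant and downsample everything to the same depth.

For the single number, the total frequency held by clonotypes over 1% is a better choice. It should run about four times higher in vaccinated mice, though I must set that against the spread between individuals. I'll also inspect each β-chain V and J segment, particularly the Js, for skews that repeat only with vaccine.

I'll request the empty vector today, and count only the excess over it as the antigen's doing.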